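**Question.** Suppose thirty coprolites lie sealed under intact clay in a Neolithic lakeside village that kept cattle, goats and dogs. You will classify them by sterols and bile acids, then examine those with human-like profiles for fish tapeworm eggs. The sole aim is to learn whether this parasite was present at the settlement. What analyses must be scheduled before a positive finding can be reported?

**Model answer.** Eggs washing down from later deposits would be the usual concern, but the clay seal excludes that.

The specimens are sorted by a single chemical label, and any second source sharing that label will have its contents credited to the first. Coprolites with human lipids can indeed be rich in dog DNA and may be canine, so claims about human infection require host DNA wherever dogs lived.

That error matters only if the conclusion names the producer. Here the aim is local presence, which an egg establishes whether a villager or a dog passed it. Schedule the lipids and microscopy as planned, without host sequencing, and report securely identified eggs as fish tapeworm present at the settlement.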